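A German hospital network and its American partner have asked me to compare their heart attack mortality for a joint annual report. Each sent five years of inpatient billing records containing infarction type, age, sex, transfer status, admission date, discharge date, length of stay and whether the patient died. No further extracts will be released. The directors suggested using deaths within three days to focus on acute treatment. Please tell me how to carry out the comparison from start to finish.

The main task is to make the two populations comparable on the day of arrival. German hospitals normally bill patients who die soon after arriving as inpatients. American hospitals may bill them as emergency outpatients, which would keep them out of your extract and favor the American partner. A three-day window would probably worsen this, because the missing deaths would form a larger share of the total. Use in-hospital deaths within 30 days.

Begin by asking each billing office how it handles deaths before admission. Then tabulate deaths by day of stay. An unusually low American share on day zero points to missing deaths. If both networks prove to record early deaths alike, the ordinary calculation is sufficient.

Next, compute that ordinary rate for each network as D/N, with D the deaths and N all infarction stays.

Unless recording is alike, now flag every stay whose admission and discharge dates are identical. Do not trust the length-of-stay field until you have checked whether it turns zero days into one. Call the flagged stays N0 and their deaths D0, and compute (D − D0)/(N − N0). Remove survivors as well as deaths, and do so in both networks, since trimming only the German records would create a new imbalance.

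Standardize the full and restricted rates to the same age and sex distribution. Keep transfers in both versions, and test their removal in a separate analysis. Repeat everything for ST-elevation infarction alone, because the networks may treat different mixes of patients.

Finally, show the directors both ratios side by side. Expect the German-to-American ratio to fall if early American deaths were missing. Explain that the restricted rates understate mortality, discard deaths that may reflect acute treatment, and still include overnight stays under 24 hours. Whatever difference persists could also arise from severity, coding, length of stay or deaths before arrival.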